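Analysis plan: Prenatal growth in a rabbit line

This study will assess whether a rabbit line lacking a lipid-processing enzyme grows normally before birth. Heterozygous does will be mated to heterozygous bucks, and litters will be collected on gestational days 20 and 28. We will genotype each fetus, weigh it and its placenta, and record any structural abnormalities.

Each weight reflects both the fetus's genotype and conditions common to its pregnancy, and sibling comparisons cancel the latter. In C57BL/6J Dio3 mouse intercrosses, such comparisons conceal a weight deficit affecting every genotype around embryonic day 14.5. Similar concealment is unproven in rabbits, so we will check for it.

Both collection days will include concurrent wild-type × wild-type litters from colony breeders matched for age and parity. Their fetuses will remain a separate fourth group. For each day, we will compare genotypes within litters, then litter mean weights and defect frequencies between crosses. We will call development normal only if both comparisons support it.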